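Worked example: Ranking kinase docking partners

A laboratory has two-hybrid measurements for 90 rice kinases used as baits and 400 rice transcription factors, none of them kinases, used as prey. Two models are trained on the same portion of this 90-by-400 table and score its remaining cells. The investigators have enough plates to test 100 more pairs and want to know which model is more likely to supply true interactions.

When candidates include a protein paired with itself, the high frequency of homodimers can make a model look good at finding partners it rarely finds. Self-pairs must then be counted and scored apart. Here, however, the bait and prey sets share no protein, so every cell already joins two different proteins and there is nothing to mask.

The ordinary comparison therefore applies. Rank each model's non-training pairs, take the top 100, and divide the number of held-out positives among them by 100. Prefer the model whose precision is consistently higher across splits.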